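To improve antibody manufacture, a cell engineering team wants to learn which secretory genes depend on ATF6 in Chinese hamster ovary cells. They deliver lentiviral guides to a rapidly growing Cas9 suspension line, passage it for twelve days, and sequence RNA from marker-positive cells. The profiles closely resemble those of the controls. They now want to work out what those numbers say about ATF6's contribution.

Declaring ATF6 unimportant would confuse the state of the pool on day 12 with the effect of losing the protein.

Marker-positive cells include unedited cells and cells with functional repairs. Set their expression of a target to 1. Let true nulls, a fraction f, express it at r. The pool then reads about 1 − f + fr. For r = 0.25, that is 0.70 when f = 0.4, but 0.925 when f = 0.1.

Both quantities depend on time. At first, f rises as guides act and protein decays. If nulls then multiply w times as much as their neighbours each day, their odds, f/(1 − f), are multiplied by w daily, so any disadvantage compounds. Adaptation can also return r towards 1. A substantial response on days 3–5 can thus disappear around day 7, even for a gene that passed a fitness screen.

The team should withhold judgement and repeat with a day 4 harvest, or day 2 for an essential gene. The algebra does not fix those dates, and experience differs among laboratories. Sampling days 2, 3, 4, 5 and 7, with matched controls and frameshift measurements, will test them in hamster cells.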